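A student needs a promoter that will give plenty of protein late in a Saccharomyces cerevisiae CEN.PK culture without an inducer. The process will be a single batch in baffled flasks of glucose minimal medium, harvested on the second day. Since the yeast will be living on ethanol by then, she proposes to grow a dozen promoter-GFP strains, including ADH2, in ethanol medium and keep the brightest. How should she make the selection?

The ethanol in her process will be made by the cells, whereas the ethanol in her screen comes in fresh medium. The method follows from that difference.

1. GFP at harvest is what has been made throughout the culture, less what has been degraded or diluted by growth.
2. An ethanol screen can stand in for that history only if promoters behave alike in both cultures.
3. ADH2 breaks this assumption. In CEN.PK in minimal medium, it is strong on fresh ethanol but around 30 times weaker after the diauxic shift.
4. The ranking must therefore come from the production batch itself.

She should follow her reporters and a GFP-free control for 48 hours in her glucose medium, locating the shift with glucose and ethanol assays. SSA1 and HXT7 belong at the top of her list, since both rise afterwards. A 24-hour harvest would require testing both, as HXT7's early peak is modest.

Unless ADH2 is strong in that run, or repression on glucose is her priority, she should start with SSA1 and verify it with her real gene.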